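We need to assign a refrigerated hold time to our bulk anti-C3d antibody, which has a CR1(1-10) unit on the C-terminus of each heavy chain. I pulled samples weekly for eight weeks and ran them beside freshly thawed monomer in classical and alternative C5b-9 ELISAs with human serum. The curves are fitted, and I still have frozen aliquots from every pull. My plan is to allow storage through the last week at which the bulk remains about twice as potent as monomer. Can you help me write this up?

Change the criterion before choosing the week. Intact material should be about 6 to 12 times as potent as monomer in the alternative pathway, probably because its paired units bind adjacent C3b molecules. Classical potency should be only about double. Your rule could therefore approve bulk that has lost most of its alternative-pathway activity.

For every pull, divide monomer IC50 by fusion IC50 from the same plate, using molar units and matched serum dilution. Plot the pathways separately against time. Use provisional limits of 4-15 for alternative and 1-3 for classical. These are judgments, and the 6-12 range does not describe lot variation, so replace them with the mean log ratio plus or minus three standard deviations from independent runs of verified lots.

If the alternative ratio drifts toward 1-3 while the classical ratio passes, examine your frozen aliquots for clipping. If both fall, check concentration and general inactivation. End the hold time before either pathway leaves its limits, with a margin for assay noise, and confirm that time point by hemolysis.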